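In human cell lines, L95D (Wyoming numbering) disrupts both self-association and nuclear localization of Rev from equine infectious anemia virus (EIAV) strain LN40. The mutant fails even on the short mat transcript, which tolerates poor multimerization. Avoid unmodified L95D when testing whether RNA export requires multimerization, or you could infer a dependence that does not exist.

Mislocalization causes at least part of this failure. Fuse an SV40 nuclear localization signal (NLS) to the C-terminus of L95D. This partly restores localization and recovers Mat expression without restoring self-association or expression from the long gag-pol transcript. Expect activity below wild type even on short transcripts, so a modest deficit alone does not show dependence.

Another option is E109K (LN40 numbering), which localizes normally and supports Mat while sharply reducing Gag-Pol. At low Rev doses, it yields more Mat than wild type. Its selective defect also holds in donkey dermal cells and a second strain's Rev. It retains more self-association than L95D, so normal activity does not prove multimerization dispensable. Use lysine, since arginine has only a moderate effect, and alanine, aspartate and histidine have none. In lysates, both L95D and E109K still bind CRM1 and the env-region response element.

E109K and L95D-NLS fall further below wild type on longer transcripts, with no common cutoff. E109K does worse at about 5,000 nucleotides than at 2,000 with the env-region element, and worse at 1,200 than at 400 with the gag-region element. Whether length itself or added inhibitory sequence is responsible is not established. Equally long transcripts can also differ, so apply each result only to the transcript tested. Measure cytoplasmic, nuclear and total RNA against wild-type and no-Rev controls, because normal protein output can hide reduced export.

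For L95D in equine cells or other strains, where mislocalization is not established, immunostain mutant and wild type side by side. If the mutant is less nuclear, add the NLS or switch to E109K and stain again. Otherwise, keep it and confirm that it supports a short Rev-dependent transcript.

Unmodified L95D remains fine as an inactive control for Gag-Pol expression, and for purified-protein assays or RNA pull-downs from lysate, where nuclear import plays no part.

To test dependence on multimerization, use E109K or L95D-NLS, pairing the latter with wild-type Rev carrying the same NLS. Look for export below wild type on your transcript, with a deficit clearly exceeding any on a short control such as mat.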